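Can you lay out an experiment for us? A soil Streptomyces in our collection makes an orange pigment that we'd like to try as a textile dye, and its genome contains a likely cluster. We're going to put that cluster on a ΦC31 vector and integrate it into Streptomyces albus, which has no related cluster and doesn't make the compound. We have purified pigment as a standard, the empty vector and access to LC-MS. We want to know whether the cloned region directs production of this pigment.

A straightforward comparison with the empty-vector host will answer this.

Integration complicates matters when a strain already has a working cluster and someone attributes a higher titer to the second copy. Copy number and chromosomal context have then changed together. Reports from different labs are mixed on what relocation alone achieves, so such a claim needs testing in that strain with its native cluster deleted. Your host has no native copy and makes none of the pigment, and you are asking whether the compound appears at all. Its appearance would answer that wherever the cluster sat and however many copies went in.

1. Introduce the cluster construct and the empty vector into the same S. albus stock by parallel conjugations. The empty vector accounts for effects of the backbone and selection.

2. Pick several independent exconjugants of each, streak them to purity under selection, and confirm the construct by routine PCR.

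3. Grow both sets together in a suitable production medium. Include the soil isolate as a positive control and uninoculated medium as a blank.

4. Sample during growth and into stationary phase. Extract both broth and mycelium by the procedure that recovers pigment from the soil isolate, treating every sample alike.

5. Run the extracts and the purified standard by LC-MS, with solvent blanks after concentrated samples. Identify the pigment by matching retention time, mass and fragmentation to the standard.

6. Compare the extracted-ion traces. A positive result is a matching peak in the cluster-bearing clones that is absent from the empty-vector clones and the medium. If no peak appears, record that the region gave no detectable pigment in this host under these conditions.

If the peak appears with the construct, conclude that the cloned region directs pigment production in S. albus, and take a producing clone forward to make material for your dyeing tests.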